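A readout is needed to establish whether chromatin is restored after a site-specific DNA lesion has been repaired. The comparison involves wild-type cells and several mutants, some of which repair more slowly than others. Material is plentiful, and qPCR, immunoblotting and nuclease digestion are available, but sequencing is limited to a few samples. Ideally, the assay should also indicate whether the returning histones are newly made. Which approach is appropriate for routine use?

Use micrococcal nuclease digestion followed by qPCR across the lesion site, with repair measured in the same samples.

1. Collect before damage and throughout recovery, extending the course for slow mutants.
2. Digest to mostly mononucleosomes, checking two enzyme doses. Tile 60 to 100 bp amplicons and normalize to undigested DNA and an undamaged locus.
3. Measure repair with lesion-spanning qPCR and plot protection against the fraction repaired, so that slow repair isn't mistaken for defective reassembly.
4. Nuclease protection cannot reveal histone age, so induce tagged H3 at the time of damage and compare tag with total H3 by ChIP-qPCR. Arrest cells to exclude replication-coupled deposition, using H3.3 in mammals.

In budding yeast, H3K56ac also marks new histones, but can stay flat at a repaired break because sirtuins appear to erase it quickly. If you use it, compare cultures with and without 25 mM nicotinamide throughout, sampling closely around repair for a transient rise relative to H3.

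Save sequencing for confirming nucleosome positions in wild type and the key mutant.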